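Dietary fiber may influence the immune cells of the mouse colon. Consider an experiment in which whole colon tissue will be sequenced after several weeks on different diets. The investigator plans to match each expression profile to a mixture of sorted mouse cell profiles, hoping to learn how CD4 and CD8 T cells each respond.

A close fit does not ensure that two similar cell types have been separated. In a small minority of human cancers, least squares produces CD4 estimates that rise as CD8 estimates fall. A few exceptionally abundant transcripts probably tip signal between the references, since squaring magnifies large residuals. Whether colon behaves this way needs checking.

Begin by batch-correcting tissues and references jointly. Keep one representative of cell types correlated at 0.9 or above, and discard the union of each reference's top 1% most expressed signature genes. Fit by nonnegative least squares and compute Pearson's r between the subsets across mice. Retain this fit when r exceeds -0.3.

Otherwise, turn to the tissues, whose extremes reference trimming can miss. Collect the highest remaining signature gene from each colon, strike all of them from every colon and reference, and fit again. Continue until r exceeds -0.3, making sure that distinguishing markers remain.

The procedure is usable, though it is not known to bring estimates closer to the truth, and its final correlation merely reflects when you stopped. Report the discarded genes and both correlations, and stain for each subset before attributing a change to diet.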